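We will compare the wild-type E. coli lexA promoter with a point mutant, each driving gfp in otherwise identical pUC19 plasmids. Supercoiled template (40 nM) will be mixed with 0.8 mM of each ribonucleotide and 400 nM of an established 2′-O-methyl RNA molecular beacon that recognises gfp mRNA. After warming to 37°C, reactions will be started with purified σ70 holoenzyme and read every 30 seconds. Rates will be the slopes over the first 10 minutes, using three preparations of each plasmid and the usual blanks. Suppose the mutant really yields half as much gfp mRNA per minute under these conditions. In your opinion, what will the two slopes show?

The signal begins when holoenzyme initiates at the lexA promoter. Some polymerase goes instead to the bla and replication-origin promoters, and some makes abortive products that never reach the beacon's target. These losses are already included in the stated twofold difference in gfp mRNA. Finished transcripts should persist in a clean, purified system, and any fraction hidden by folding should be the same for both plasmids because the RNA sequence is the same.

Could something else open the beacon? Vector transcripts or polymerase could add a common signal and compress the ratio. However, raising it from 0.50 to 0.60 would require a background equal to a quarter of the true wild-type signal. That is unlikely with an established beacon: unrelated RNAs lack the complementarity to open its stem, the target in the plasmid is double-stranded, and the 2′-O-methyl backbone resists the polymerase-driven artefacts that affect DNA beacons.

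Each bound transcript then uses up one beacon. Exhausting 400 nM would take ten transcripts per plasmid, or one per minute throughout the run. Multiround transcription with purified enzyme and competing promoters will probably be slower, and appreciable depletion would show as flattening of the wild-type trace. Initiation, elongation and hybridisation also introduce a short lag, but this should reduce both slopes by a similar proportion.

The mutant's blank-corrected slope should therefore be about half the wild-type slope, with both traces rising roughly linearly after a brief lag.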